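It is easy to conclude that engineered T cells recognise infected cells when heavier infection makes them release more signalling protein. But heavier infection also yields more free virus, which can stimulate them directly. Uninfected controls lack both stimuli and reveal nothing. Whenever two sources feed one reading, attributing it all to one overstates that source.

**Exercise**

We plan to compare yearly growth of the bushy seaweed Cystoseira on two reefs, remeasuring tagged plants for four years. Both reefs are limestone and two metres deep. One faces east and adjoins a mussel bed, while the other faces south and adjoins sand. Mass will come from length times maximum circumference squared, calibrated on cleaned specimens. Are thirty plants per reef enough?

**Solution**

Replication reduces scatter, but cannot remove a second source from a reading. The tape, like the T cells, responds to more than we intend. Mussels settling among the branches would correspond to free virus, and cleaned specimens to the uninformative controls. The eastern reef could appear to grow faster however many plants we tagged.

In Ascophyllum, another brown seaweed, mussels swell maximum girth, and the two sources cannot be separated harmlessly, because parting the bound shoots breaks them. There one measures length and circumference 2–3 cm above the holdfast, a poorer predictor that can be taken every year. For Cystoseira, both problem and remedy need testing. Measure fouled plants from outside the plots before and after cleaning, then weigh them. If cleaning shrinks or damages the canopy, and length times basal circumference predicts mass adequately, adopt that predictor and calculate the sample size with its scatter included.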